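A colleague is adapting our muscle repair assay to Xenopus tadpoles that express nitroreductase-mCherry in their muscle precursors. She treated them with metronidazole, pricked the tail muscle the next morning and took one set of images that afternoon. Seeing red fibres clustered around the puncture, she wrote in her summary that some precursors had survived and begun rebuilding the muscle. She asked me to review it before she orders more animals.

That summary would report survival and regeneration from images that demonstrate neither. In larval zebrafish, existing fibres can turn red within hours when wounding follows ablation, apparently by taking up mCherry from the dead cells. Her fibres could therefore be red because the treatment worked. This explanation is inferred and needs checking in tadpoles.

For now, she should describe them as probably injured fibres that took up released mCherry, adding that earlier labelling cannot be excluded without a pre-wound image.

The repeat needs treated and vehicle tadpoles, each with wounded and unwounded muscle. She should take stacks of the same regions at constant settings before wounding, a few hours later and daily until the vehicle animals show repair. Early label that fades and occurs only at treated wounds would support uptake. She should exclude those fibres and any already red, report the exclusions, and count only new, lasting label arising within the vehicle repair window. To judge survival, she should count intact mononucleate precursors against vehicle, omitting fast-moving phagocytes full of red debris.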